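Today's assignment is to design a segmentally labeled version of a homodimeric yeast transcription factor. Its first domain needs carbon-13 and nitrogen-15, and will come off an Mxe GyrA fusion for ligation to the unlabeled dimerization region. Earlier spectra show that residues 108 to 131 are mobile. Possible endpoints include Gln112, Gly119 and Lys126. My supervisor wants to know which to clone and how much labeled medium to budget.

The tables would steer me toward Gln112 or Lys126, but Gly119 is my first pick. What I can use is the amount expressed multiplied by the fractions that survive growth, undergo thiolysis and ligate. Lys, Gln and Arg put survival at risk: at 25–37 °C, something like half my expensive fragment could hydrolyze before I even spin down the cells. With Gly I expect to keep about nine-tenths or more and still get good release. Gln might also be slow to ligate, so Lys126 becomes my spare.

I cannot promise this, since the precedent is slender and other groups have had varying success. I would not carry it over to a folded junction or a different intein. The budget will come from this unlabeled rehearsal.

First, I will induce at 25 °C for around six hours and quantify a gel run without thiols. Dividing the free intein and fusion signals by their respective masses gives relative moles, and the intein's share of their sum is my loss. A large share means relocating the junction or testing 18 °C. Since expression drops in the cold, I will compare intact fusion per liter.

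Second, I will keep thiols out during chitin loading, then leave the resin at room temperature for 12 hours or more with 200 mM MESNA in strongly buffered HEPES, pH 7.4. I want little fusion remaining on the beads and a fragment 124 Da heavier than its acid.

Third, I will check the cysteine partner. Ssp DnaB can cleave completely during growth, so a protease site looks safer.

Fourth, I will ligate as close to 1 mM as I can without precipitation. Both subunits must react, so 60% efficiency would mean only about 36% complete dimer. I can recycle unreacted fragments. If they stay soluble but barely join, split-intein trans-splicing in vitro is my fallback, though it alters more linker.

Last, I will test DNA binding, since I am introducing a cysteine. The amount needed divided by active dimer recovered per liter gives my starting estimate for medium.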